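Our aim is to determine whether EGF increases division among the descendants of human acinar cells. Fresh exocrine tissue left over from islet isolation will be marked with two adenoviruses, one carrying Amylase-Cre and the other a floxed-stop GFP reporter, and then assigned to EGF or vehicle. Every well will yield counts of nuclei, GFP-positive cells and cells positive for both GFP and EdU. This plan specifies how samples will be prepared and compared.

Each green cell records an occasion when both vectors were present and the amylase promoter was still active enough to supply Cre. At 37°C that opportunity closes quickly as acinar cells become duct-like, so ordinary overnight transduction leaves fewer cells to analyse. Refrigeration maintains their differentiated state without preventing adenoviral transduction.

All samples will therefore spend a full night at 4°C with 100 infectious units of each virus per cell, in serum-free Advanced RPMI with antibiotics. A three-hour chill is not a dependable substitute. Clusters will then be washed, plated in medium containing 5% fetal bovine serum and moved to 37°C, where expression begins. Scoring will follow five warm days later.

Cell requirements will assume that, at best, roughly three cells in ten become labelled. Because this expectation has little independent support, we will check it against warm overnight transduction in the first donor. Controls will include reporter alone, constitutive GFP virus and early staining for acinar specificity. The EdU-positive share of green cells will be compared between treatments within donors.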